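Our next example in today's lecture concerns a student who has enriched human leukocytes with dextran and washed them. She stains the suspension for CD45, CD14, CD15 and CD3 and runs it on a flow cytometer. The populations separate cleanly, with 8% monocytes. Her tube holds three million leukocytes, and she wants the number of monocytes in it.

Isolated neutrophils lose some myeloperoxidase, so instruments that classify by this enzyme can mistake them for monocytes. Had her percentage come from running the suspension through an ADVIA 120, we would need an independent differential. But look at what she measured. Her cells were identified by antibodies against surface lineage markers, and peroxidase staining played no part in the assignment. She can use her result in the ordinary way. Multiply three million by 0.08, and report 240,000 monocytes, noting that the fraction came from flow cytometry.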